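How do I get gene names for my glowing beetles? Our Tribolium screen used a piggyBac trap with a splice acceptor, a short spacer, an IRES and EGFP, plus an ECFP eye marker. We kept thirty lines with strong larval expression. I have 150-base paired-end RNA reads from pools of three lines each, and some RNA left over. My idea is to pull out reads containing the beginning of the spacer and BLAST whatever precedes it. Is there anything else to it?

These chimeric reads arise when the spliceosome joins a beetle exon to an acceptor in your cassette, and it need not choose the one you built. If it takes a cryptic site just ahead of EGFP, the spacer and IRES are discarded, yet the larva can be bright. Your query would then find nothing, or only the rare messages that followed the design.

Start from EGFP itself, which has to be present for the trap to glow.

1. Take the first bases of its coding sequence, lengthening the query until it has no match in the beetle genome. Search for it and its reverse complement.
2. Keep pairs whose mate also matches EGFP. ECFP is nearly identical, so use distinguishing positions where possible, and discard reads that continue upstream into the eye marker's leader.
3. Walk upstream from the start codon, comparing each read with the cassette. Let the point of divergence define the junction, wherever it falls.
4. Clip all cassette bases and map the remaining piece. Your long reads and small pools help here.
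5. Check that the cassette has an AG immediately before the junction and that the beetle piece ends at a donor. It may be an unannotated noncoding exon tens of kilobases from the coding region.
6. Run genomic flanking PCR on each pool member to identify the line and confirm a downstream insertion in the right orientation.
7. Plot cassette coverage and see whether independent lines share an acceptor. Don't report the IRES-to-EGFP read ratio as a splicing frequency, because length and structure also affect it.

For unresolved lines, try 5' RACE with antisense primers about 200–300, 120–180 and 50–100 bases into EGFP for reverse transcription, outer PCR and inner PCR respectively. Adjust them toward differences from ECFP, and sequence even tiny products.

This behavior is documented for just one construct in another insect, so let your junctions decide. If the IRES is gone, the host reading frame may matter.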